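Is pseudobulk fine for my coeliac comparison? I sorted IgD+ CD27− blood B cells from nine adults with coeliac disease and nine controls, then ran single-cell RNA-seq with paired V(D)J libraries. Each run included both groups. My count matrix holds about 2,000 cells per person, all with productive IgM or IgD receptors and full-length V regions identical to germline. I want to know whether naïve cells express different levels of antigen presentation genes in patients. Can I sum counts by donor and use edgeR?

Yes, go ahead.

The usual worry with this design is that an IgD+ CD27− gate can admit memory cells. If patients and controls carry different shares of them, a pooled profile changes even when the naïve cells are identical. Gates drawn on CITE-seq protein counts can hold roughly a third memory cells, although fluorescence sorts appear much cleaner. Laboratories report mixed results, and the gap is unexplained, so people should check their own material. Running the cells through the same antibody panel again cannot do that, but counting receptor mutations can.

Your description already settles the matter. Every cell in your matrix has an unswitched, unmutated receptor. Isotype alone would have left room for unswitched memory cells, but germline V regions supply the independent evidence you would otherwise need to collect.

The ordinary workflow applies:

1. Complete your normal quality control, removing doublets and damaged cells.
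2. Sum raw counts for each gene within each donor. This gives eighteen samples, with the person as the unit of replication.
3. Drop weakly expressed genes with filterByExpr and calculate TMM normalisation factors.
4. Build a design containing run and disease group, along with any covariates you specified beforehand.
5. Estimate dispersions, fit the quasi-likelihood model and test the disease coefficient.
6. Report fold changes and false discovery rates, then test your predefined antigen presentation gene set.
7. State both the surface markers and the receptor criteria in your methods, so readers know which cells the conclusion covers.

There is no reason to sort again with additional CD20, CD21 and CD24 gates. Those are an option when contamination has been demonstrated. They have only been tested computationally, they discard many good cells, and they do not remove the association between contamination and disease.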